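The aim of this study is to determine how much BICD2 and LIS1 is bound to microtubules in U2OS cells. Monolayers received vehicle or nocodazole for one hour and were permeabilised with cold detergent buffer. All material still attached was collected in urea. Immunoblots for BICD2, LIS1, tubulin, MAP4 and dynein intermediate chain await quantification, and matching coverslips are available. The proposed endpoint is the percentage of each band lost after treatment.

The attached material contains nuclei, whose envelopes can recruit dynein and its partners during nocodazole treatment. We therefore anticipate stronger dynein, BICD2 and LIS1 bands despite tubulin loss, so percentage loss cannot measure binding. We will report each difference as net redistribution, meaning gain on other retained structures minus loss from microtubules. Loading will follow cell equivalents, never dynein, and tubulin and MAP4 will verify depolymerisation. Because BICD2 relocation is partly inferred, we will inspect nuclear rims in both conditions, with and without extraction. No increase will count as evidence against microtubule binding.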